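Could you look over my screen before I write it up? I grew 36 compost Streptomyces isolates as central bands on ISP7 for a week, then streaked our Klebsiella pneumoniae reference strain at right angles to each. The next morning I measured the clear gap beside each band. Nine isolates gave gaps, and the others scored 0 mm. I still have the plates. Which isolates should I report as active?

Measuring the first gap is customary, but it misses inhibition farther out. Klebsiella can grow right beside an active Streptomyces on ISP7 yet thin or vanish beyond that, so your zeros are unresolved.

Reread every streak from end to end against a matching producer-free control. Record where thinned and bare stretches start and stop, and total their lengths separately. If controls are missing or inoculation was uneven, repeat with evenly swabbed 0.5 McFarland suspension. Keep and retest isolates showing distant inhibition. Report inactivity under these conditions only where the entire streak matches its control.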